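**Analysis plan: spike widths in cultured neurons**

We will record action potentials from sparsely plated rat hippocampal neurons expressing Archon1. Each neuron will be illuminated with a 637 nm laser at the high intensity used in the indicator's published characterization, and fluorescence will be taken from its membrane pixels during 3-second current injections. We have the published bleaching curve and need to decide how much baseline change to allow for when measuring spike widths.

The usual approach is to budget drift from published photostability, which can fail when the recording conditions differ from the published ones. In particular, lamp-lit tissue averages combine weak Archon1 excitation with background fluorescence and can fade several percent in seconds. Our measurements, however, come from individual cells under strong red laser light, so the published curve is a suitable guide. We will expect little fading within a sweep, subtract camera offset and local background, and normalize to the pre-injection baseline. We will then measure each spike's width at half its height.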